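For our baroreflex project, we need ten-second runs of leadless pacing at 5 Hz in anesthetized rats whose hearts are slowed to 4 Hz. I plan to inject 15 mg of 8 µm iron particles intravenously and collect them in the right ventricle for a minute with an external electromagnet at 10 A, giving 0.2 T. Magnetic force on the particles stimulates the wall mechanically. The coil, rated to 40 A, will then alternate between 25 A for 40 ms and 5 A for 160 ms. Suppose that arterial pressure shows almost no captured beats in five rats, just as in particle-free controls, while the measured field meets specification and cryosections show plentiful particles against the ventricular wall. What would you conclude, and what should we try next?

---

Let's travel with the iron and see where this could fail. It enters a vein and reaches the right ventricle before the lungs can trap it. Your sections show plenty against the wall, so delivery looks fine, and the measured field argues against a coil fault. Could every pulse be landing in the refractory period? With 5 Hz running against 4 Hz, pulses sweep through the cardiac cycle, so an adequate stimulus should regularly find excitable tissue.

Now, what state are the particles in when pacing starts? They have spent a minute being packed against the wall at 0.2 T. The current then alternates between 25 and 5 A, and if the field scales roughly linearly, that low phase still supplies 0.1 T. This is half the field that pulled them out of flowing blood, so they probably remain magnetized, clumped and pressed against the endocardium. Each pulse would then just squeeze a spot that is already loaded.

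That matters because, as a matter of known cardiac physiology, a quick deformation triggers beats much more readily than sustained pressure. A clump that is released can let the wall recoil, shift slightly away and strike again. A pinned clump gets no such movement, and the tissue may also adapt to its steady load. Your plentiful particles are consistent with retention working too well.

The alternative is simply too little peak force, which makes 40 A tempting. I can't exclude that, but iron gives diminishing returns as it approaches saturation, heating during each pulse would rise about two and a half times, and the particles would still never be released. Removing the holding current tests the more specific suspicion at no cost.

My reading is that this waveform failed, while the method remains open, and continuous pinning is my best guess rather than a demonstrated cause. Keep the collection step and the 25 A, 40 ms pulses, but drop to zero for the intervening 160 ms. Because release risks washing particles into the lungs, score capture beat by beat, so that early success followed by fading isn't averaged into another failure.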